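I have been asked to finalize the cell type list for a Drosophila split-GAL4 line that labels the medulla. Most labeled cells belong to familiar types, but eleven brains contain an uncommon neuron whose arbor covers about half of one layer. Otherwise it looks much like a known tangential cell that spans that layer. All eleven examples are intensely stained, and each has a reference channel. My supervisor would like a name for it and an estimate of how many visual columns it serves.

Before naming anything, I need to ask whether this is the known cell with part of its arbor missing. A split-GAL4 line can apparently truncate neurons that it labels. If that happened here, I would invent a type and undercount its columns by about half. Eleven brains with the same driver cannot settle this, and intense staining only reassures me that I see what grew. Its rarity is no help either, because stochastic labeling can make an ordinary cell uncommon.

First, I will calculate arbor width over layer width for every example and inspect the margins in the reference channel. I will be more doubtful if they shift between flies and follow no anatomical boundary. Even identical margins could be abnormal, though.

Second, I will use the familiar types as controls, including traceable cells in brains excluded for multiple labeling. I will compare their extents with those of the same types in other lines. A deficit across several types that is confined to our line would point to the line itself.

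Third, and most decisively, I will seek the candidate outside this genotype. That means either an electron microscopy reconstruction or another driver, ideally with both hemidrivers different and with reporter and protocol held fixed. I will match soma location, tract and remaining arbors, leaving layer coverage out of the identification.

An independently reproduced half-layer arbor is one I will accept without correction. If the matching cell fills the layer, I will count columns from its full extent. With no confirmation, I will give column counts and model results for both shapes, noting that the smaller is specific to our line and may be too low.

For now, the entry reads "putative, eleven cells, one line." Elaborate projections to a different target would justify a name better than a short arbor does. Support for this artifact is qualitative, and its cause and prevalence are unknown, so I will not assume the cell is defective.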